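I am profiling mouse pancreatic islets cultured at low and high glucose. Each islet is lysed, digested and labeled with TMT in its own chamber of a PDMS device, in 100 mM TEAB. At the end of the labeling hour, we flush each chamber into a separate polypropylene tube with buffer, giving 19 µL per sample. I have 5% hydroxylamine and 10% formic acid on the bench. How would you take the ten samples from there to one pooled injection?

Use the standard hydroxylamine quench. The thing to establish with a PDMS device is where quenching and acidification take place. When hydroxylamine and then formic acid enter PDMS channels, they can cause bubbling and darkening, and an hour with Tris is the better choice. Your samples reach polypropylene before either reagent is added, so that concern does not apply.

1. Add 1 µL of 5% hydroxylamine to each 19 µL sample, giving 0.25%.
2. Mix, spin briefly and leave for 15 minutes at room temperature. Tubes mix quickly, so they need no extra time.
3. Add 20 µL of 10% formic acid, giving 5%. Leave the caps open briefly, since acidified bicarbonate releases some carbon dioxide.
4. Combine the ten samples, desalt on C18, dry and redissolve in your loading solvent.

Keep the samples separate until quenching is complete, because active reagent could otherwise tag peptides from another islet. Before comparing glucose conditions, search with TMT as a variable modification and count fully labeled matches separately from those with only some sites tagged.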